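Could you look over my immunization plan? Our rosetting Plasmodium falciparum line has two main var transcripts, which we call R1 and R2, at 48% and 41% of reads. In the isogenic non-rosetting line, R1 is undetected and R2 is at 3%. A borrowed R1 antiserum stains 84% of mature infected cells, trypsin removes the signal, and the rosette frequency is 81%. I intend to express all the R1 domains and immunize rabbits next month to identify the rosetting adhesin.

Naming R1 now could credit a passenger with the adhesin's work. If cells display both variants, selection enriches both, and either can give trypsin-sensitive staining that matches the rosette frequency. R2's low level in non-rosetting parasites does not rule it out.

Postpone the downstream R1 domains. Make NTS-DBLα and, separately, the adjacent CIDR from both variants now.

Incubate uninfected erythrocytes with each protein at 100 µg/ml for an hour on ice, and read binding by flow cytometry against known rosetting and non-rosetting NTS-DBLα controls.

Immunize for both variants together. Compare rosette disruption by each anti-NTS-DBLα IgG at 0.1–100 µg/ml for an hour at 37°C, including irrelevant-variant IgG.

Stain both lines with every antibody. If two stain fractions p and q, at least p + q − 1 of cells react with both. Evidence for co-display is thin, so distinguish it from cross-reactivity using CIDR antibodies, cross-adsorption and two-color staining.

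Assign the adhesin where staining, binding and disruption agree. A variant that stains but fails both functional assays is probably a passenger.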